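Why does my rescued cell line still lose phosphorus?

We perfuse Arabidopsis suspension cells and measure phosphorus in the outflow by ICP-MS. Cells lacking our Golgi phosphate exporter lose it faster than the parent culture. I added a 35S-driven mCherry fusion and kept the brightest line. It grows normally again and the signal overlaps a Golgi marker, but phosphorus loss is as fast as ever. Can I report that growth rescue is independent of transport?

No, because a working transporter could give this result. Heavy overexpression can raise efflux as much as a deletion does, probably because a little protein reaches the cell surface and exports phosphate there. Bright Golgi signal makes that pool easy to miss, and restored growth does not exclude it.

Make at least two native-promoter lines in the mutant, check that transcript levels resemble the parent's, and perfuse them alongside parent and mutant. Judge complementation from those traces. Study the 35S construct separately in parent cells against empty vector, where increased loss cannot mean failed rescue.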